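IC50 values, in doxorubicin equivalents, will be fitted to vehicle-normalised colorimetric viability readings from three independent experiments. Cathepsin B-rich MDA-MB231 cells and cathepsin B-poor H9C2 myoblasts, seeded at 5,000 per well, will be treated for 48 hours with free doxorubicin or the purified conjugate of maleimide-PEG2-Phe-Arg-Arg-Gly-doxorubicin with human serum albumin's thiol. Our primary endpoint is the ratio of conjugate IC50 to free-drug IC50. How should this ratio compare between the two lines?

Free doxorubicin enters both lines without needing activation, whereas the conjugate must be endocytosed and its FRRG linker cleaved before the drug can reach the nucleus. Dividing by the free-drug IC50 largely cancels differences in intrinsic sensitivity, so your ratio mainly reflects how efficiently each line takes up and processes the conjugate.

Could release independent of cathepsin B erase the contrast? H9C2 cells have other lysosomal proteases, so some activation is likely, but it would have to approach the total in MDA-MB231 cells, which is unlikely with a linker that favours cathepsin B. Purification should remove most free drug, and any maleimide exchange in the medium leaves doxorubicin attached to its peptide.

Albumin uptake could also differ. However, KRAS-mutant MDA-MB231 cells take up albumin readily by macropinocytosis, so this should reinforce the difference, although it means you could not assign the whole gap to cathepsin B without inhibiting or depleting the enzyme.

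I would expect the ratio to be substantially higher in H9C2 than in MDA-MB231. It should exceed one in both, because uptake and processing are incomplete within 48 hours, but the conjugate should retain useful potency in the cancer cells while largely sparing the myoblasts. If H9C2 viability stays above 50% at your top concentration, report that ratio as a lower bound rather than extrapolating an IC50.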